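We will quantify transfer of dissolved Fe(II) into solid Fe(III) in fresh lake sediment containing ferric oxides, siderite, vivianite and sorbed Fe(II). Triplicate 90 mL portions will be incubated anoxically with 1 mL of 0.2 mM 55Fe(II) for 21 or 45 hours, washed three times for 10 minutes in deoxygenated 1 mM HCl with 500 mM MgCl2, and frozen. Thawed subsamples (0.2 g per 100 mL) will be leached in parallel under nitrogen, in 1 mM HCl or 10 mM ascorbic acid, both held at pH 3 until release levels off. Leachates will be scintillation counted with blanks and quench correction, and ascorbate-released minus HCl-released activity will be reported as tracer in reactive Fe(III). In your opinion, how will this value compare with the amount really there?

The subtraction requires both leaches to release Fe(II) phases equally, while only ascorbate releases appreciable Fe(III).

Tracer will certainly enter sorbed Fe(II), siderite and vivianite, and some will survive washing. However, these pools dissolve or desorb through acid attack, and both leaches run at pH 3 to a plateau. Their activity therefore appears in both and cancels. A mismatch would matter if the Fe(III) share were tiny: with 10% of the tracer in Fe(III), a 5% mismatch in the remainder would shift the result by nearly half. Rapid electron transfer between Fe(II) and reactive oxides makes a substantial share more likely after 21 to 45 hours.

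The opposite risk is that freshly labelled oxide surfaces lose tracer to the HCl, through dissolution or back-exchange with liberated Fe(II), so that genuine signal is subtracted. At pH 3, however, ferric oxides dissolve slowly without a reductant, and Fe(II) sorbs weakly, which suppresses exchange. The dilute suspension helps further, so this loss should be modest.

The difference should therefore approximate the tracer really present in reactive Fe(III), erring slightly low if anything. It represents transfer including isotope exchange, and does not by itself imply net oxidation.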